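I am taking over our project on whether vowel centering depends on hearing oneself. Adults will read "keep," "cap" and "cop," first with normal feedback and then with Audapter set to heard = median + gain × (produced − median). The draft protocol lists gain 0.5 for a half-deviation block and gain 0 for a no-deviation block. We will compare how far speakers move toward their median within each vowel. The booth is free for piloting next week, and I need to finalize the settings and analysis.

Repetitions of a vowel differ only slightly, so errors from live formant estimation and filtering can dominate whatever is left after attenuation. Our no-deviation block could really be a half-deviation block. That rough size rests on limited mid-vowel evidence, with audibility untested, so I need our own measurement. Accurate magnification would not settle it.

I will record microphone and headphone signals and extract formants with an independent offline tracker, since logged targets are merely requests. In both signals I will average over 40–60% of the vowel, and over 5–30% because centering could use early feedback.

Each formant becomes c = 1200 × log2(F / baseline median), using the offline median for that speaker, vowel and window. Each trial's distance is D = sqrt(c1² + c2²), and each speaker's ratio is R = mean heard D / mean produced D.

The decisive pilot is gain 0. For half deviation, I will stay near zero unless R comes out clearly below 0.5. The drafted 0.5 is probably too weak, though I would have to measure intermediate settings to know. I will also run gain 1, expecting R near 1, and inspect the tracks, since offline errors and constant offsets can inflate R under attenuation.

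The protocol will specify in advance that attenuation with R of 1 or more is excluded as a failed manipulation. I will still report R for everyone.

I will examine production in stages of about 15 trials, because whole-block averages could hide growing distance from the median. Drift also increases distance, so I will check spread with 95% ellipse areas. The evidence that spread grows is weak.

If centering stays the same, I can say that the measured reduction did not detectably alter it. To claim independence from hearing, I would need negligible heard deviation from early in the vowel.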